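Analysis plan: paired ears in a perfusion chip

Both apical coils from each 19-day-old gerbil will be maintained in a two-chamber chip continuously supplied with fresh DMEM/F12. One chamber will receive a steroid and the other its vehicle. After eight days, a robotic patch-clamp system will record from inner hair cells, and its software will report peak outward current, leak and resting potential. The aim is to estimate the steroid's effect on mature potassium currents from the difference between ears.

First, we will buffer both reservoirs to about 40 µM free calcium, starting with roughly 2.2 mM HEDTA and verifying the result. This endolymph-like level increases resting transducer current and helps preserve BK current.

Perfusing ordinary medium would keep supplying the millimolar calcium that shuts most resting transducer channels. Such cells remain recordable for at least eight days, yet lose fast BK by about day 5 and regain the immature inward rectifier I_K1, roughly 100 pA by day 8. Pairing cannot rescue a comparison in which both ears have lost the current of interest.

We will also replace the software defaults. Peak current would include the large delayed rectifier, so BK will be read near −25 mV, 0.7–1 ms after leaving −84 mV. I_K1 will be identified with hyperpolarising steps from −64 mV, with no leak fitting at very negative voltages. Resting potential will not count as evidence of maturity.

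Paired differences will be reported beside acute littermate values. The expected timings come from sparse coverslip data, so we will check them in vehicle chambers on days 5 and 8.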